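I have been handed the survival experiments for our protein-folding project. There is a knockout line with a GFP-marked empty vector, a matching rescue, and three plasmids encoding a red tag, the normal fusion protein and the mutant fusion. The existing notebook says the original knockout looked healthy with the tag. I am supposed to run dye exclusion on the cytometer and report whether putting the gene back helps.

My first thought is mutant divided by tag, but that assumes the tag costs nothing. The notebook only covers the original knockout. With a GFP vector on board, these cells might no longer tolerate it, and I would divide away the very weakness the rescue corrects. The normal fusion could hurt them too.

So I need reagent-without-DNA wells for each derivative, plus wild-type and untransduced cells if I can get them. At 48 hours I will calculate viable fraction with construct / viable fraction with reagent alone for all three plasmids. The no-DNA wells cannot take the red gate, so I will also try common gates, and I will inspect their raw viabilities.

If the tag stays near one everywhere, I can divide by it. If not, I keep the reagent baseline and show every control. Recovery of the controls would suggest general protection, while mutation-specific harm needs a mutant-versus-normal difference. There is too little evidence to assume our cells behave this way, but those extra wells will tell me.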